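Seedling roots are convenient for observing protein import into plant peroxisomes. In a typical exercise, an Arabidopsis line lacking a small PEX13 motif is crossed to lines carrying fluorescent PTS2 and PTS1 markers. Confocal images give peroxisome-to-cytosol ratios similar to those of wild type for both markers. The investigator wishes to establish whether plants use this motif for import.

Normal ratios cannot settle the question, because plentiful PEX7 may compensate for its own inefficient reuse. Lower PEX7 in both genotypes, for example by inducible silencing, and verify matching amounts by immunoblot. Choose a level that still supports wild-type import, calibrating it directly because the limited precedent is from yeast. Then repeat the imaging. If only the mutant's PTS2 ratio drops, the motif is required when carrier is scarce. Separately, compare organelle-pellet PEX7 with total PEX7 in unsilenced seedlings, since the carrier can be stranded even while its cargo arrives normally.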